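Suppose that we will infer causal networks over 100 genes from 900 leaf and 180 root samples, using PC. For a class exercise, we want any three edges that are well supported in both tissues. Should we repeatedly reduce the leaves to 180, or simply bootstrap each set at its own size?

Unequal samples bring unequal sensitivity, so a faint shared relationship may appear only in the larger set. This misleads when absence from one graph is read as a difference. Searches for differences therefore need a scheme for each direction: full-size bootstraps for edges unique to the larger set, and matched subsamples for those unique to the smaller.

The roots may well miss weak edges here. But we want only three examples present in both tissues, and will conclude nothing about those omitted. Missing an edge cannot put it on that list, and reducing the leaves would add no support to any candidate.

Use the ordinary bootstrap. Draw 900 leaves and 180 roots with replacement, refit repeatedly, and choose three edges that recur frequently in both.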